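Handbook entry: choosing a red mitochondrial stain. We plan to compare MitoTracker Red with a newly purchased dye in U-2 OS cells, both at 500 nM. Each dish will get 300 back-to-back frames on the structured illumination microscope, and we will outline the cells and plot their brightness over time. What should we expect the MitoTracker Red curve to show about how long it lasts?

A quick reading will credit MitoTracker Red with too much staying power. Expect brief brightening, then fading. Within tens of frames the dye appears in the endoplasmic reticulum (ER), which a cell outline includes. It can therefore seem to win while fading about as fast as its rival within mitochondria.

1. Measure mean intensity within mitochondria in every frame, because that is the usable signal. Try automatic thresholding first, checking that masks retain dim mitochondria and omit bright ER.
2. Plot this beside whole-cell intensity to expose loss that the outline understates.
3. Report frames to 20% loss and final retention, since dyes can separate late. Both reflect bleaching, leakage and swelling together.
4. Score off-target signal, using line profiles against an ER marker to establish its location.
5. Separately, count frames until mitochondrial full width at half maximum reaches 125% of its initial value, because swelling can occur without visible leakage.
6. If the two intensity curves diverge, choose the stain with the better mitochondrial curve.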